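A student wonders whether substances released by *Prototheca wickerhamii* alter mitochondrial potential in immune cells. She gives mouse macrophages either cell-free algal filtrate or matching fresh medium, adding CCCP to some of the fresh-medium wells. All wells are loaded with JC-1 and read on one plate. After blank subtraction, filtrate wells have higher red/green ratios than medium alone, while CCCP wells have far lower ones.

Question 1. When would a higher ratio say nothing about direction?

Answer. It would if the depolarizing control were missing or failed to lower the ratio, as can happen when *P. wickerhamii* cells are stained.

Question 2. Does that difficulty affect this plate?

Answer. No. Only macrophages were stained, and CCCP moved their signal downward as expected.

Question 3. How should she proceed?

Answer. She should calculate ratio(filtrate)/ratio(medium) per replicate and read it normally. Values above 1 provisionally indicate hyperpolarization, which another properly controlled potential probe can confirm.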